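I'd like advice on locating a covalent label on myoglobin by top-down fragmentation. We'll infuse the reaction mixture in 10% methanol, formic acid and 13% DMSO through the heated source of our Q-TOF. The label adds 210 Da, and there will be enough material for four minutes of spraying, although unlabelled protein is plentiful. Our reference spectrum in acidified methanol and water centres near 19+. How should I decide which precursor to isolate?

You have to commit to one narrow window, and your guide to placing it was recorded without one of the sample's solvents. Changing the spray mixture can redistribute a protein among its charge states. An isolation window hides this, because everything outside it is discarded.

If you inherit 19+ from the reference, you may spend your four minutes on the flank of the envelope. The weak fragments could leave the site unassigned, or persuade you that labelling was poor.

It is tempting to expect extra charge, since DMSO accumulates as droplets dry. Yet at about 5–15% it can do the reverse, even to acid-unfolded protein, with two or three charges lost near 15%. It probably makes the chain more compact. Reports from different labs conflict, so treat 16+ or 17+ as a forecast to test.

Spray the unlabelled protein first, in the exact reaction mixture solvent with 13% DMSO and your final source settings. Record the whole envelope and find the strongest states. Convert them with m/z = M/z + 1.007, using the heme-free mass plus the label, about 17,161 Da. That puts 17+ near 1010.5 and 16+ near 1073.6. Then take a few seconds of full scan on the labelled sample to confirm the precursor before isolating it.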